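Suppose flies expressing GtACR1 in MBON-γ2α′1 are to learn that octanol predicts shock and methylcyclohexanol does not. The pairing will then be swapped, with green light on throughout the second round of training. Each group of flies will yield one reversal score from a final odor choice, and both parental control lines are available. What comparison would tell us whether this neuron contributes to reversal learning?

Begin with what produces a score. At light dose d, write

control score = B + L(d) + noise

experimental score = B + L(d) + E(d) + noise.

Here B is baseline performance, assumed equal in matched genotypes, L is any effect of light itself, and E is the effect of driving the opsin. Subtraction isolates E(d) only if both groups receive the same light. Every dose therefore needs its own genetic controls.

Our question is whether E departs from zero at any dose. Measuring only the maximum would suffice if effects were always easiest to detect there. In this cell type and MBON-β′2mp, however, learning effects are sometimes detectable at a low dose and undetectable at the highest. Activation effects sometimes appear only at the highest, so neither extreme is a safe default.

Noise around a modest, constant E could also make only some doses significant. Claiming that E varies therefore requires a genotype-by-dose interaction test.

The design follows. Run three doses, including a low one, record their irradiances, and report all three. Repeat any isolated effect in fresh flies. If all are null, verify that GtACR1 works before calling the neuron dispensable.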